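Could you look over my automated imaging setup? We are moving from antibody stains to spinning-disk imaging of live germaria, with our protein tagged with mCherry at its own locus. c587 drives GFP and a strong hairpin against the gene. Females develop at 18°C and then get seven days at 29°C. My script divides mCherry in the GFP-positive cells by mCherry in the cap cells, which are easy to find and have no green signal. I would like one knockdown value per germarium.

Change the denominator before you run it. With c587, expect protein loss in cap cells as well as escort and early follicle cells, even on your temperature schedule. A little Gal4 can probably make an effective dose of hairpin without visible GFP, and larval knockdown may persist. Changing the microscope or label does not alter that. If both populations lose the same proportion, your ratio will report no knockdown at all.

Have the script identify cell types by position, shape and a Gal4-independent marker. Image tagged controls without the hairpin using the same schedule and settings. For each cell type, including cap cells, calculate:

Fraction remaining = (knockdown mCherry − background) / (control mCherry − background).

If you need an internal reference, use germ cells, provided they express the protein. Report separate values for each cell type.

The cap cell evidence is qualitative and comes from few targets, so measure the reduction yourself. Confirm it with another hairpin and image some females before the shift. Any depleted population remains a possible source of your phenotype.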